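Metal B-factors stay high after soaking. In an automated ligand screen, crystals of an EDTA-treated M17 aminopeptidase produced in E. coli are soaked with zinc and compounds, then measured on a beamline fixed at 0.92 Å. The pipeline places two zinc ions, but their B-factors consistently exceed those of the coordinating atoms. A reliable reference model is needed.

Check the element before adjusting refinement. Host manganese can persist at both sites despite EDTA and zinc, and both metals scatter anomalously at this wavelength. Take one back-soaked crystal to a tunable beamline and record its fluorescence (Mn 5.90 keV, Zn 8.64 keV). Collect at 0.98 and 1.305 Å, straddling the zinc edge, and compare anomalous maps at equal resolution. Zinc peaks fall to about one fifth at the longer wavelength, while manganese peaks increase about 1.6-fold. Other metals also increase, so build the reference with the element that both measurements support.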